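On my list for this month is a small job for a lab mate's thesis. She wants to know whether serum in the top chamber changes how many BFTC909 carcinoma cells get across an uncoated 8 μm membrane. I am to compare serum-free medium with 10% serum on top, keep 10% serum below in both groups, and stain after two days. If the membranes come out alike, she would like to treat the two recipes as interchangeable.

Matching membranes would not justify that. With serum on both sides for this long, BFTC909 cells cross and drop into the lower well, whereas a serum-free top suppresses the drop-off. Upper serum therefore raises the floor count, and it can do so with no change on the underside. The very variable I am testing affects how many cells the stain misses.

I expect modest floor numbers, because drop-off is low with serum alone. It rises with latrunculin B or TGF-β1-blocking antibody below, which will matter if she later uses these recipes to test such treatments.

So I must save the lower plate when I take the inserts away for staining. I will aspirate its medium, fix the floors in 70% ethanol, wash them twice with PBS, and count eight random fields each at 100×. That gives me settled cells, though not floating ones.

I will do three independent experiments and hand her floor and underside counts for both recipes. If the floors differ, I will tell her to treat the recipes as different assays, however similar the membranes look.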